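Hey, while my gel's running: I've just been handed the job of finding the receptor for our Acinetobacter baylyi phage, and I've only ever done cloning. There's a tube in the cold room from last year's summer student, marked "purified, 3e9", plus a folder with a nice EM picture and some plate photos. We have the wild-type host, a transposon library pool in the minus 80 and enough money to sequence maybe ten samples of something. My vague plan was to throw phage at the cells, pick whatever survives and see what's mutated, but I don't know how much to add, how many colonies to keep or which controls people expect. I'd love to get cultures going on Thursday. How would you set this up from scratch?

Your plan works, using the transposon pool. First titer that old tube on wild type, and amplify from one plaque if it's low. Unless it's already sequenced, sequence your working stock and assemble all reads de novo. Plaque purification and EM can miss a second phage, which could kill your receptor mutants. If two genomes appear, screen plaques by genome-specific PCR to try separating them.

On Thursday, grow the pool briefly at 30 °C, mix about 10⁷ cells with 10⁸ PFU for 15 minutes, and plate tenfold dilutions on phage-coated LB with the transposon's antibiotic. Include cells alone, phage alone, and wild type plus phage without antibiotic to gauge spontaneous resistance.

Streak 24 survivors twice, confirm resistance, and test for lost adsorption. Map insertions cheaply by arbitrary PCR and Sanger sequencing, or sequence eight genomes plus the parent. Look for independent hits in one gene or pathway, often capsule synthesis.

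A. baylyi is naturally competent, so transform each insertion into fresh wild type to confirm it causes resistance, then complement it.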